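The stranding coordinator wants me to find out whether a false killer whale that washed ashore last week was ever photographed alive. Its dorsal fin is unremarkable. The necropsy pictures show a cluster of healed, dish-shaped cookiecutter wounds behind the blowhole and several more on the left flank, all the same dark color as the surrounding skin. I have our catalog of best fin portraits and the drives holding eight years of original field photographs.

The portraits are tempting, but they were picked to display fins. I am looking for dents, and those may be plainer on an animal coming toward the boat or leaving it, probably thanks to shadow inside them. Finding nothing among the portraits would tell me little.

So I will go to the original drives and pull every frame with readable skin detail, even if it is far off, steeply angled, or missing the fin. Within each surfacing, I will separate individuals and keep each available angle on the head and left flank.

My ranking will be focus, scored 1, 4, or 9, plus contrast, scored 1, 3, or 9, with the lowest sums examined first. Heading and fin visibility will count only toward a separate fin rating. I will tabulate view, mark type, position, and scar count, and report a match only if a second examiner agrees on several marks, one of them conspicuous.

Support for angled viewing is thin and comes from another species. I can check it on our distinctively finned animals, which will also show whether such dents last across the years I am searching.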